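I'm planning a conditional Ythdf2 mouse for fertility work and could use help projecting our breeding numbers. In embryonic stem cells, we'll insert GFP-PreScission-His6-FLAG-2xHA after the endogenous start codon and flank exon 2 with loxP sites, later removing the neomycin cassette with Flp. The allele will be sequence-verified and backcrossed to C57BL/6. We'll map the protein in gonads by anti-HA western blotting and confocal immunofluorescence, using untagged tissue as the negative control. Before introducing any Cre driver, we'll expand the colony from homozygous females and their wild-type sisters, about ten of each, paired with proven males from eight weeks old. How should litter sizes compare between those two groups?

I first ask what these females would lack before Cre arrives. Exon 2 is still present, the endogenous promoter still drives expression, and the neomycin cassette, a common cause of weakened conditional alleles, has been removed. Small intronic loxP sites and a residual FRT site are usually harmless when clear of splice signals. The main difference from their sisters is that all their YTHDF2 carries the tag.

Could that tag compromise function? It deserves thought because maternal YTHDF2 is needed for oocyte competence and early embryonic development, so an inactive fusion would give few or no pups even with proven males. However, the folded RNA-binding YTH domain lies at the C terminus, far from the insertion. The N-terminal region recruits the RNA decay machinery, but it is largely disordered and should accommodate an extra domain at its end. GFP folds independently, and N-terminally tagged YTHDF2 generally retains RNA binding and decay activity. Since one functional copy supports fertility, the tag would probably have to remove more than half the normal activity to reduce litters appreciably. Nothing in this design makes me expect so large a loss.

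I would therefore project essentially equal litter sizes for homozygous tagged females and their wild-type sisters, roughly six to eight pups on C57BL/6, with first litters often a little smaller. Ten females should yield roughly 60–80 pups per group per round if all deliver, and I would budget for about 50–60 weaned to allow for missed pregnancies and early losses. Those breeding records will also give useful confirmation that the tagged allele supports fertility before Cre is introduced.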